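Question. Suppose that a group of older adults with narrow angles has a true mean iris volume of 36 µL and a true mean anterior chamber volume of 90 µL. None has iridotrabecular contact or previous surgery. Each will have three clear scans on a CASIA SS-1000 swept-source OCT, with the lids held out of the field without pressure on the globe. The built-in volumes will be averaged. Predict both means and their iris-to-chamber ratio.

Model answer. Eyelid shadows might be expected to spoil the periphery, but the lids are outside the field.

However, both numbers depend on automatically drawn borders, some of which are weak even in a good image. Software tends to drop the poorly defined parts of a structure. Because it does so repeatedly, averaging cannot restore them, and the loss counts most in a small structure whose missing parts lie far from the axis.

The iris fits this description. Its root is peripheral and probably obscured by pigment, and its pupil margin probably gets confused with the lens. The larger chamber gains a little, partly because the angle recess tends to be placed too far back. Taken at face value, the output would understate how much iris there is relative to the chamber.

The size of these errors has to be known from experience with the instrument. Automatic outlines underestimate the iris by about 3-3.5 µL (7-10%) and overestimate the chamber by only about 1%. Expect roughly 32.5 µL and 91 µL, giving a ratio near 0.36 instead of 0.40.

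To recover the volumes, extend the iris on every slice to the ciliary body junction, pupil margin and posterior pigment border. Correct the recess and lens surface, have a second reader check, and recompute. With readings alone, add about 3.5 µL to the iris, subtract 1% from the chamber, and report both as estimates.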